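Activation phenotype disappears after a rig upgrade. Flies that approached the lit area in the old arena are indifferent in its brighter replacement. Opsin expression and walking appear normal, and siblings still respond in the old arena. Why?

Most likely the new arena is too bright. Stronger activation can turn attraction into indifference or aversion, possibly by overdriving the target neurons, recruiting weakly expressing ones or engaging circuit feedback. Measure irradiance at fly height in both arenas, since percentage settings don't transfer between rigs. Match the old value and pulse pattern, then try a quarter, half and double that, alongside your current setting. Compare with controls lacking the opsin at every level, because their own light preference can shift with intensity. Dim with neutral density filters or lower current, since pulse-width dimming leaves peak intensity unchanged.

If matching doesn't restore approach, check these in order:

- Light may be spilling into the unlit area, activating the neurons everywhere and leaving nothing to choose between. Measure that side too, especially with a sensitive opsin such as CsChrimson, and add baffles or matte black lining.
- Heat or visible glare may be canceling the attraction. Controls lacking the opsin would then avoid the lit area. Check the floor temperature after a full trial, and add cooling or shorten the pulses.
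- The new LEDs may differ in wavelength or timing. Compare their specifications and check the actual pulses with a photodiode.

One intensity series with experimental and control flies, plus those readings, should separate these in an afternoon. If it doesn't, put the old light source on the new arena to learn whether the light or the chamber is responsible, and keep collecting data on the old rig meanwhile.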